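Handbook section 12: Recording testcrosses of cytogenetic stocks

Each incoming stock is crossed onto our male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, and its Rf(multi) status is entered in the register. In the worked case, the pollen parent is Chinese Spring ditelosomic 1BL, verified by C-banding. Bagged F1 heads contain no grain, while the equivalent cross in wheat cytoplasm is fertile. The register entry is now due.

The customary reading is that a sterile F1 means no effective restorer, and its flaw is that functional alleles sometimes go unexpressed in that generation. When a parent contributes an intact 1BS, fertility may return after a backcross to the maintainer, so the entry has to wait. This parent, however, is ditelosomic 1BL. It lacks the entire arm that carries Rf(multi), and the customary reading is correct.

1. Match the crossing tag to the banding record, because the conclusion depends on the identity of the pollen parent.
2. Note that the wheat-cytoplasm cross set grain, since this shows that the chromosome combination alone does not cause the sterility.
3. Record seeds per spikelet for each bagged plant, so that others can trace the entry to its data.
4. Enter the stock as "nonrestoring, Rf(multi) absent with 1BS". Neither parent supplied the locus, so empty heads are the expected outcome.
5. Close the test without backcrossing. Another generation cannot bring back an arm that is physically missing, and would only cost a season.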